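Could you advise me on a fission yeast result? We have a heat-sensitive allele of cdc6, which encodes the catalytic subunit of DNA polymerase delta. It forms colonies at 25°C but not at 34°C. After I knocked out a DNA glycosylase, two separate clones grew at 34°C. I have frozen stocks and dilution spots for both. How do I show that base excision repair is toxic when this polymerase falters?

Many heat-sensitive proteins are degraded when warmed, so anything that preserves them can restore growth. Your first job is to find out whether these clones are still short of polymerase. A faulty polymerase may generate suppressors while slow growth selects for them, and a third clone would face the same pressure.

Grow wild type, the cdc6 parent and both frozen clones at 25°C. Move them to 34°C for long enough to deplete Cdc6 in the parent, then immunoblot for it alongside a loading control.

If the clones retain more Cdc6 than the parent, describe their growth as associated with restored polymerase and leave repair toxicity out. The knockout itself could be responsible, so backcross, add back the glycosylase and sequence cdc6 before blaming a suppressor.

If Cdc6 stays low, or never falls even in the parent, genetics must decide, since blots miss suppressors that act in other ways. Make your claim only if rescue follows the knockout in fresh tetrads, disappears on complementation and recurs with another deletion specific to that pathway.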